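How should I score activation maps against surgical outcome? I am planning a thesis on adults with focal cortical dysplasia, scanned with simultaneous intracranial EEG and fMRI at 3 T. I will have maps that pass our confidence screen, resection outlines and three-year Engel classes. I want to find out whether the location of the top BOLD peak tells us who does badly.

Most people would start by splitting maps into peak removed and peak spared. However, "spared" mixes resections that missed every significant cluster, which predict poor outcome, with resections that took a weaker cluster, which often succeed.

Separate those two and look at their outcomes in your own patients, counting nobody twice and noting resection size, since labs disagree on this finding. Then run Fisher's exact test on Engel I–II versus III–IV, using only peak-removed and everything-missed maps. List the maps in between as indeterminate, and make no prediction for them.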